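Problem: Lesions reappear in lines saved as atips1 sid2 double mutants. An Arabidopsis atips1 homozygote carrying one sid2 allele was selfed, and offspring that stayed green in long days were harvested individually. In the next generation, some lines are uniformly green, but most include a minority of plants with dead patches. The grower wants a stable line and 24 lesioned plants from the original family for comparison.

In the atips1 background, one defective SID2 copy can be enough to prevent lesions, even though sid2 is normally recessive. Selecting green plants therefore collects about two heterozygotes for every double homozygote. Each heterozygote produces roughly one quarter lesioned offspring, which explains the unstable lines.

1. Establish what heterozygotes look like. Identify atips1/atips1 SID2/sid2 plants by PCR and grow them under inducing conditions. If they stay green, suspect dominant suppression. Everything below depends on this result.

2. Score their selfed progeny beside atips1 single mutants. Match light, day length and age at induction, because plants induced later form fewer lesions. If the controls form lesions reliably, escapes are an unlikely explanation for a large green class.

3. Test the counts against both 3:1 and 1:3, and genotype both classes. Under dominant suppression, lesioned plants should have two functional SID2 copies.

4. Calculate the lesioned fraction as p = a/4 + b/2 + c/4, where a, b and c are the lesion frequencies with zero, one and two sid2 alleles. Complete dominant suppression gives 0.25, whereas the recessive assumption gives 0.75.

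5. Size the new sowing so that Np − 2√(Np(1−p)) is at least the number required. For 24 lesioned plants at p = 0.25, about 140 seedlings gives roughly 97.5% confidence. Divide by the germination rate to get the seed count.

6. Rebuild the stock from plants confirmed by genotyping as homozygous for both mutations. Expect about one green plant in three from the original family to qualify.

Evidence for this behaviour is confined to one allele combination. Heterozygotes may fall below a salicylic acid threshold for cell death, but that is unproven. Repeat step 1 for other alleles, other lesion mutants or stronger induction. Do not transfer these ratios to NahG lines, in which rescue can be partial.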